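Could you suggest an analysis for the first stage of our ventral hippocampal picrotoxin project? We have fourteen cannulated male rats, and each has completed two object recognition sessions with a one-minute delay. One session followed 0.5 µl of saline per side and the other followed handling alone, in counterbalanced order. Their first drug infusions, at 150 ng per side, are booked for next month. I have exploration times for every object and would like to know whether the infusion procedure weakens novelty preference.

An ordinary paired comparison will do. Seizure signs and reduced sampling can distort these scores once picrotoxin reaches the ventral hippocampus, but your rats have received only saline.

Apply your usual exploration minimum, then calculate (novel − familiar)/(novel + familiar) for each session. Compare saline with handling, give the confidence interval for the difference, and test each condition against zero. You can read a reliable drop as an effect of the procedure.

Reports on picrotoxin's tolerability conflict, so pilot next month's dose locally. Today's analysis can go ahead unchanged.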